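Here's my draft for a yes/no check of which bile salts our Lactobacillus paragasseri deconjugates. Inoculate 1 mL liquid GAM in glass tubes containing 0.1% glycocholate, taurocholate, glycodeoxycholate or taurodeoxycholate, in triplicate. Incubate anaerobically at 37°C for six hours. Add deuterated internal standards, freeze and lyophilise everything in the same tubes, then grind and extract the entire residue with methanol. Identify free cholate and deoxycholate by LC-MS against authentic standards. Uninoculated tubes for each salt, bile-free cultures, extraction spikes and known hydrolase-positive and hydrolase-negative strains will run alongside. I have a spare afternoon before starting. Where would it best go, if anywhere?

The cultures will acidify while the uninoculated tubes stay near their starting pH, and that is the first difference I would worry about. Free bile acids, especially deoxycholate, can precipitate in acid or stick to cells, so an assay of supernatant could miss the very product it seeks. Here, though, everything is dried and extracted in the original glass tube. Precipitated and cell-bound material both meet the methanol, and no fraction is discarded beforehand.

Spent medium also differs from fresh medium in ways that could alter extraction or suppress ionisation. The deuterated standards go in before drying, and the extraction spikes will expose poor recovery. Any remaining mismatch might affect a precise yield, but is unlikely to erase substantial conversion of a 0.1% substrate, which is roughly two millimolar.

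Could free acid appear without the enzyme? GAM contains animal-derived ingredients, and purchased conjugates can carry some unconjugated impurity, but the bile-free cultures and uninoculated tubes cover those sources. The amide bond should withstand six hours of mild acidity at 37°C, and the hydrolase-negative strain provides a further comparison. Conjugates that fragment in the ion source should be distinguished from the free acids by retention time against the authentic standards.

That leaves a false negative from slow growth or inhibition, particularly by glycodeoxycholate. The positive strain shows that the procedure works, although it cannot guarantee that this isolate behaves similarly. Still, LC-MS can detect a small fraction of that much substrate being converted, and a negative would reasonably mean no detectable deconjugation under these conditions. Further transformation of the products is unlikely to remove them all in a short pure culture of a lactobacillus. A time course would describe rates, which a yes/no question doesn't require.

I can't find a difference between cultures and controls that is likely to reverse a call and is not already handled. I would keep the afternoon for something else and run the draft as written.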